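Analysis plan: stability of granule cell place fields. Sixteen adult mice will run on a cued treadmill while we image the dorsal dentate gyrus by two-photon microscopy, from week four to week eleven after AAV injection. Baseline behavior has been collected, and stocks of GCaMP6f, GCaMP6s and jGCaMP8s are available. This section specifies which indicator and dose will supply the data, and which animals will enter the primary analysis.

The primary data will come from GCaMP6f, despite its poorer detection of small events. Selecting for the most transients would favor GCaMP6s or jGCaMP8s, whose strong expression in granule cells can provoke generalized seizures. These tend to peak six to eight weeks after injection, in the middle of our measurements, and can fade before the final health check.

The dose will be the lowest that yields usable signals in an eleven-week dilution pilot with windows implanted. Because evidence for the safety of GCaMP6f is limited, pilot mice and GFP controls will undergo 24–48 hours of EEG, EMG and video weekly. We will compute 19–23 Hz power over 5-second windows advanced by 2 seconds, then visually review excursions exceeding 3 standard deviations.

All imaging sessions will also be screened for very large population events with a slow build-up, rapid rise, long plateau and decline. A clean session will not count as proof that a mouse is seizure-free. Affected mice will be reported and analyzed apart from the primary group.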